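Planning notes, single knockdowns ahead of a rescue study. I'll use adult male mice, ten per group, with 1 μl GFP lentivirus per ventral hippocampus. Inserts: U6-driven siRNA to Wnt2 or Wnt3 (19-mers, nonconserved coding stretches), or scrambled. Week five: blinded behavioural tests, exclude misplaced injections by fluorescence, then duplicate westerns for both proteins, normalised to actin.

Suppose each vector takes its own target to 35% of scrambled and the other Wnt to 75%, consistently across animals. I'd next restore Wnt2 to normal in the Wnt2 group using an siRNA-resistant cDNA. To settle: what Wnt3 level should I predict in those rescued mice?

The striking detail is that each vector lowers the other Wnt by a quarter. Wnt2 and Wnt3 are related, so could each siRNA be silencing both transcripts directly? That would matter for the rescue, because the siRNA remains present and would hold Wnt3 at 75% however much Wnt2 I restored.

Direct cleavage needs a close match over most of the 19 bases, though, and I chose nonconserved stretches where the paralogue offers no such match. Weaker repression through a short seed match in a 3′ UTR can happen by chance, but two different guides would each have to hit precisely the other's target, and to the same degree. That is an unlikely pair of coincidences. Surgery, viral load and U6-driven expression are shared with the scrambled group, so they don't readily explain the drop either.

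The reasonable reading is that each Wnt helps sustain the other, directly or through downstream signalling. Wnt3 has fallen in the Wnt2 group because Wnt2 has fallen, and restoring Wnt2 removes that cause.

I'll therefore predict that Wnt3 rises from 75% to roughly 100% of scrambled once Wnt2 has been back at normal levels long enough for the protein to readjust. Mice given the knockdown without the resistant cDNA should stay near 75%. I'll run scrambled, knockdown and rescued samples on the same blots to resolve that 25-point recovery.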